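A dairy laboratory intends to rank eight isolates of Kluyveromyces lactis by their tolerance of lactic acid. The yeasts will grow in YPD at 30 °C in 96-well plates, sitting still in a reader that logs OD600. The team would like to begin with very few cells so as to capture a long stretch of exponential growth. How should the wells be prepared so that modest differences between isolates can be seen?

Work forward from what produces each reading. First, a pipette delivers N cells, with a relative sampling error of 1/√N. For a thousand cells, that is only about 3%. Next, the cells settle and multiply on the well floor. Finally, the reader measures light passing through whatever has grown there. The 3% describes only the first stage, so it cannot guarantee agreement at the last.

In Saccharomyces cerevisiae, that gap matters. Light inocula in static YPD develop into separate microcolonies and yield conflicting replicate curves, while heavier ones make a continuous lawn and repeat closely. Uneven coverage is the suspected cause of the disagreement, though real differences in biomass remain possible. For that species, OD600 0.01 in 200 µL works. For K. lactis, take this as the starting point and confirm it as follows.

1. Grow the isolates to log phase and measure their OD600 in a standard spectrophotometer.
2. Dilute each in YPD to 0.04, then make twofold dilutions to 0.02, 0.01 and 0.005.
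3. Load at least four wells per isolate and density, which takes two plates. Use 200 µL throughout, since lower volumes make S. cerevisiae clump and vary more.
4. Incubate at 30 °C without shaking, taking a reading every 30 minutes.
5. After a day, examine the well floors and overlay the replicate curves. Keep the lowest density that shows both even coverage and agreement across replicates.
6. For the tolerance assay, prepare fresh log-phase cells at twice that density. Add 100 µL to 100 µL of medium containing twice the intended lactic acid concentration, and mix with three to six gentle strokes. Include acid-free wells for every isolate.

A longer exponential phase is of little use if replicates disagree about it. Give up the extra doublings, and rank the isolates at the density the pilot selects.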